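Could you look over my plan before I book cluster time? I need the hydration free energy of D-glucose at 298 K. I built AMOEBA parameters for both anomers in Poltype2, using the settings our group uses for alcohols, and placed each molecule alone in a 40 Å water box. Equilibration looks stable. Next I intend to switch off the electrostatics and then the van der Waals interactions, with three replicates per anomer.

First compare your hydroxyl oxygen quadrupoles with their gas-phase values. The usual workflow multiplies them by 0.6 or 0.7, a correction tuned on small alcohols. In glucose this weakens hydrogen bonding at five hydroxyls, leaving hydration about 4–6 kcal/mol less negative than the common, though uncertain, reference of −25.5. If yours were reduced, divide every component by the applied factor, and add no scaling to the hydrogens. Then run as planned, weighting α at 36% and β at 64%. Reserve these parameters for dilute work, because full quadrupoles worsen diffusion in concentrated solutions.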